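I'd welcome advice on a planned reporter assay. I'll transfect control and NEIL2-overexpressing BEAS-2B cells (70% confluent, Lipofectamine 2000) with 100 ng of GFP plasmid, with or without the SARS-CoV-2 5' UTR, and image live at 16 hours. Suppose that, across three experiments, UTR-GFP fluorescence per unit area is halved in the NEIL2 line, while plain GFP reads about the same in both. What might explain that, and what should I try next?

The likeliest explanation is that extra NEIL2 reduces expression of the reporter in a way that depends on the viral 5' UTR, either by lowering its translation or by lowering the amount of its mRNA. I would next measure GFP mRNA and protein in parallel, for both constructs in both lines.

My first question with two cell lines would be whether one simply takes up less plasmid or has fewer cells per field, since either would lower fluorescence per unit area. But those differences would lower plain GFP as well, as would a general reduction in promoter activity or protein synthesis, or faster GFP turnover. Plain GFP is unchanged across three experiments, so they are poor explanations for a twofold drop confined to the UTR construct.

Fluorescence alone cannot tell you which step is affected. Collect matched wells at 16 hours for a GFP western blot and RT-qPCR, using DNase-treated RNA and controls without reverse transcriptase, because the plasmid also amplifies. If protein is halved while mRNA is unchanged, reduced translation is the leading explanation. Polysome profiling could then show whether the reporter shifts towards lighter fractions, as expected if initiation is impaired. If mRNA falls along with protein, follow its decay after blocking transcription to distinguish faster degradation from reduced production.

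One attractive mechanism is that NEIL2 binds the structured UTR and hinders ribosome loading or scanning, although it could also act through another factor. RNA immunoprecipitation comparing the two reporters would test for association in cells, and a binding assay with purified NEIL2 would test for direct contact. Deleting individual stem-loops could then locate the responsive element. Knocking NEIL2 down in the overexpressing line should restore UTR-GFP while leaving plain GFP alone, tying the repression to NEIL2 dose.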